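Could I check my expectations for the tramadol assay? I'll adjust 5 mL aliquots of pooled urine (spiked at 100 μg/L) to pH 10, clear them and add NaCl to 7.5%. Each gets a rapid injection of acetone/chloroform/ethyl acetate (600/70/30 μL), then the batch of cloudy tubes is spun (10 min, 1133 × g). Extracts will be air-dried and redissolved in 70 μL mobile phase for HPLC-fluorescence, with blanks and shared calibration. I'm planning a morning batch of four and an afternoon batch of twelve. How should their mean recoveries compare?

The main difference between your batches is that the first tubes of twelve will wait several minutes longer before spinning. That would matter if tramadol were still entering the solvent, but acetone disperses it into droplets so fine that partitioning approaches equilibrium within seconds. Even the last tube has enough contact time.

The reagents could also change during that wait. Besides neutralising tramadol, the alkali hydrolyses ethyl acetate, producing acid that could return drug to the water. At pH 10 and room temperature, though, I estimate roughly 1% hydrolysis in ten to fifteen minutes. That is about 0.5 mM acid, little against urine's ammonia buffering. Alkali also precipitates phosphates, but you clear those first. Salt raises the aqueous density and acetone increases solvent solubility equally in every tube, while capping limits chloroform loss.

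Air-drying could remove some free base or leave it on the walls, but tramadol has low volatility at room temperature and redissolves readily in the usual acidic mobile phase. A modestly longer drying period should cost very little.

I would expect essentially the same mean recovery from both batches, within ordinary assay scatter of roughly a few percent, with no systematic penalty or gain for the twelve. Keep the solvent mixture capped between sessions and set the pH shortly before each run. You don't need to match the waiting times precisely.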